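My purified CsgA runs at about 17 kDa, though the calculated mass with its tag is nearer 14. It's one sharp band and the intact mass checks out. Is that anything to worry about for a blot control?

No, that's fine for a blot control. CsgA commonly runs a few kDa above its calculated mass, and about 17 kDa is typical for the tagged protein. Small, acidic proteins often migrate differently from the markers, and your intact mass is much better evidence of identity. Native CsgA may run slightly lower because it lacks the tag.

The main thing is to keep your control monomeric, since CsgA assembles into fibers that survive boiling in SDS.

- Freeze single-use aliquots in sample buffer at -80 °C while the preparation is still fresh.
- Try 5, 20 and 50 ng once, then use whichever gives an unsaturated band at your usual exposure.
- If the band fades or signal appears in the well, take a fresh aliquot. You can rescue aggregated stock by drying it, dissolving it in 90% formic acid in the hood, and drying again before adding sample buffer.

Any samples containing assembled curli will need that formic acid step too.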